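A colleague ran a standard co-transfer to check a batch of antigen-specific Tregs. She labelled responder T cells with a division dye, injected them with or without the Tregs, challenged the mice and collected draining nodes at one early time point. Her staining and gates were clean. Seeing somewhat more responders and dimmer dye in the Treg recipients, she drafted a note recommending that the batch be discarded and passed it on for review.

Keep the batch for now, because functional Tregs can produce this picture. Responders that divide in a control node soon emigrate, whereas antigen-specific Tregs appear to keep them in place. Tregs may also begin dividing about a day after responders, so retention can show before their restraint does. Reanalysing these files cannot recover cells that had already gone.

The repeat should cover successive days, initially 3, 4 and 5, using three to five mice per condition at each. A pilot without Tregs will show whether that window needs moving. She should record absolute responder numbers and dye profiles in the draining node, spleen, target tissue and a non-draining node, and check apoptosis.

An excess of divided cells in the node alongside a shortage downstream would suggest retention. Reduced dilution and lower numbers across organs, with death unchanged, would support suppression.

Retention is inferred from cell distributions in just one model. To check, she could add both conditions under daily FTY720, starting just before challenge, and confirm that divided responders are nearly absent from the spleen. This paired check is untested, but a persisting proliferation deficit would be hard to attribute to egress.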